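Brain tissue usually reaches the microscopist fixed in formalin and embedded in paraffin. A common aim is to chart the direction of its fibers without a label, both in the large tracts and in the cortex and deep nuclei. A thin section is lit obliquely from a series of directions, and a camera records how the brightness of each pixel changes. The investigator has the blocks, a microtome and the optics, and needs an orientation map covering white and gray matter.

For this measurement, called computational scattered light imaging (ComSLI), scan the section while it is still in paraffin. Scattering arises from refractive index differences, which wax probably enhances around fibers. Routine xylene treatment leaves the tissue nearly transparent. White matter remains measurable, but gray matter orientations sink into noise, and staining restores only some of them.

Dry sections of about 5 µm onto slides below the wax's melting point, apply no solvents or stain, and clean the bare glass. Illuminate at about 45° through a full rotation in 10–15° steps. Use one exposure, set on the waxed section, since settings for stained slides may saturate. Divide each image by a blurred, normalized diffuser image from the same angle. At each pixel, two peaks roughly 180° apart give the in-plane orientation (φ₁ + φ₂)/2, modulo 180°.

The evidence for the gray matter advantage is limited and mostly qualitative. Before removing any wax, confirm that gray matter shows clear peak pairs and coherent orientations that recur in adjacent sections.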